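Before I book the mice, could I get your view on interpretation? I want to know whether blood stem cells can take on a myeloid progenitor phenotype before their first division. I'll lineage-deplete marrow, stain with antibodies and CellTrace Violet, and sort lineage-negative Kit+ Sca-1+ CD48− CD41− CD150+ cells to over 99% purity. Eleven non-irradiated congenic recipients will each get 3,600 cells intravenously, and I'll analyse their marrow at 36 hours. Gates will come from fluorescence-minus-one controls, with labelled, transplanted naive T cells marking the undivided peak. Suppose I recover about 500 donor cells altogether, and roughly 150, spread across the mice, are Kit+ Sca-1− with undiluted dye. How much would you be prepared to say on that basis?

I'd be prepared to say that some phenotypically defined stem cells acquire a Kit+ Sca-1− myeloid progenitor phenotype within 36 hours, before dividing.

My first thought is whether those cells could be progenitors that slipped through the sort, so let me count. You inject 39,600 cells altogether, and under 1% impurity means fewer than about 400 contaminants. You recover 500, or roughly 1.3%. At that rate, contaminants would supply about five cells, even if every one were a myeloid progenitor. To supply 150, they would need nearly 40% recovery, around thirty times the overall rate, while also staying undivided despite being a cycling population. That isn't credible, so contamination doesn't explain the result.

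The rest hangs together too. The T cells anchor the undivided peak, the fluorescence-minus-one controls set the Sca-1 boundary, and finding the cells across mice rules out one odd recipient. I'd report about 30% of recovered donor cells, with the per-mouse values, and call it a change of phenotype, since commitment is a separate, functional question. Go ahead and book the mice.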